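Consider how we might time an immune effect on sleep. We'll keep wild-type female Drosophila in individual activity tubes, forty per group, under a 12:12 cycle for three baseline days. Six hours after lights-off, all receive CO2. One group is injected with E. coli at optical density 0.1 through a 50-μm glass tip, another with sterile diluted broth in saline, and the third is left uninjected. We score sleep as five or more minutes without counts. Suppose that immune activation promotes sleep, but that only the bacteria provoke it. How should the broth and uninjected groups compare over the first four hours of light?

We should expect the broth and uninjected groups to sleep about the same amount. Both receive CO2 and the same night-time disturbance, so they share any rebound sleep, and on our supposition neither has an immune response to add to it.

We might wonder about the wound, since the monitor cannot tell a sleeping fly from one too injured to walk. For that to separate the groups, the puncture would have to keep flies from crossing the beam for five minutes at a stretch, six to ten hours after injection. But a 50-μm tip makes a small hole in an animal roughly 2.5 mm long. It clots quickly, and flies are normally walking again soon after the anaesthetic wears off. Even a somewhat slowed fly needs only one crossing to end a scored bout, and the rare badly damaged one would stand out by its persistent inactivity or death.

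Debility is therefore very unlikely to matter by lights-on. The two control groups should show similar morning sleep, with only the E. coli group sleeping clearly more.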